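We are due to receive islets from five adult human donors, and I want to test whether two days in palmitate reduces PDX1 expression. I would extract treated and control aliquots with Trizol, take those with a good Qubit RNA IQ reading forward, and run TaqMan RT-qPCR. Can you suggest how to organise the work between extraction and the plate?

Check each extract by electrophoresis first. In neonatal pig islets, a good IQ can conceal severe degradation, and such RNA seems to amplify poorly, though the evidence is thin. That could mimic reduced PDX1. It isn't established whether IQ misleads in adult human islets, so compare it with the RNA integrity number and raw reference-gene Ct in your best and worst extracts, making sure some are degraded. Until IQ has caught all the bad ones, choose samples from the traces, requiring sound and comparable RNA in the palmitate and control arms.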